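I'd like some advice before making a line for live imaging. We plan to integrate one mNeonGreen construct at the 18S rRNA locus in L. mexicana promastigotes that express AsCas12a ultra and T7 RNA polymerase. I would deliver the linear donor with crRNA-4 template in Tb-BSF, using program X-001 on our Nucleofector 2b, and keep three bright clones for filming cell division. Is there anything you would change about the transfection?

Your plan is fine as it stands. Tb-BSF becomes a bottleneck when a pooled library demands millions of separate integration events, and that is when the roughly twentyfold advantage of Lonza's Basic Parasite kit protocol in these cells pays off.

You want three clones of a single construct. With crRNA-4 directing the cut, an ordinary Tb-BSF cuvette will give you far more candidates than you could screen, so extra yield would go in the bin. Transfect as you proposed, clone under selection, confirm the integration and keep your three bright lines.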